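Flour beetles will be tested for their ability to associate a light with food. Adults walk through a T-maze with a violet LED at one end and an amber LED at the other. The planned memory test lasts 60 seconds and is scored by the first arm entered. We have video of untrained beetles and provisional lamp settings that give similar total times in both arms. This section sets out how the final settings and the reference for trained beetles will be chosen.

Final settings will be based on first entries within 60 seconds, because that is what the memory test scores. Time in an arm is roughly the share of beetles entering multiplied by their average stay. If one colour keeps beetles longer, the provisional settings probably compensate by making it too dim to win half the entries. That imbalance could pass for memory or mask it.

First, we will light one arm at a time and determine what proportion of entering beetles walk out again. A difference between colours will flag a likely conflict between entry and time.

Second, we will offer both colours across a range of violet-to-amber ratios, always for 60 seconds. Each ratio yields a proportion choosing violet first and a time index, (violet time − amber time)/(violet time + amber time). Both will be fitted against log ratio. We will adopt the ratio at which the proportion reaches 0.5 and note where the index reaches zero.

Third, a new batch of beetles will validate the setting. We will accept it only if the 95% confidence interval for first choice lies within our chosen limits of 0.40 to 0.60. We will also graph the share of beetles in each arm at every second, for both the new and provisional settings. A lead that passes from one colour to the other shows biases offsetting each other in the total.

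Fourth, if entry and time balance at different ratios, we will stop adjusting, as one setting is unlikely to satisfy both. We will substitute another colour pair or use the controls' observed choices and occupancy curves as the reference.

Finally, controls will see each lamp as often and as long as trained beetles, because exposure alone can lower preference.

This reasoning comes from confined honey bees, where the mechanism remains unproven and balancing first entries is untried. Our colours may show no conflict in beetles, which the validation will reveal.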